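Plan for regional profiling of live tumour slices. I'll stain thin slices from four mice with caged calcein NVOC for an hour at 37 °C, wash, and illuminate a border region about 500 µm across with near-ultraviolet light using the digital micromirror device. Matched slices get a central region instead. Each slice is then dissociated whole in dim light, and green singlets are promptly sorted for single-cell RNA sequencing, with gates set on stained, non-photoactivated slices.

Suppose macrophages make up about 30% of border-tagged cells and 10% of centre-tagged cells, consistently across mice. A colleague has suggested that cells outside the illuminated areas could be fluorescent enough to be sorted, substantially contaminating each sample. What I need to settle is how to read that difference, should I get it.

Untargeted cells could enter the gate through autofluorescence, background uncaging or scattered light. The stained, non-photoactivated slices capture the first two, including bright macrophages, so the gate is set above that background. Dim handling and prompt sorting limit later activation, and calcein is largely retained inside live cells. Scatter in a thin slice should blur the boundary by roughly tens of micrometres, which is small against a 500 µm region and mostly adds immediate neighbours.

Any rare background cells that still passed would come from the same kind of whole slice in both groups. Adding that shared population would tend to pull the two percentages together. Producing a threefold gap would require heavy, macrophage-biased contamination in one group in every mouse, which matched slices and these gates make implausible.

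I would therefore read 30% versus 10%, compared within each of the four mice, as a real regional difference. Macrophages make up about three times the share of recovered cells at the tumour border as in the centre.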